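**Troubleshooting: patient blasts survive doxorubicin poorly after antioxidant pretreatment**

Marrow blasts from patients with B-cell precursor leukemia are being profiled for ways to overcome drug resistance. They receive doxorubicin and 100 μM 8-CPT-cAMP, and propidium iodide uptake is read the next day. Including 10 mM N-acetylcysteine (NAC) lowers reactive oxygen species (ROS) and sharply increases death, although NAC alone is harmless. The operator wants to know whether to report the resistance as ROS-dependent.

**Likely cause:** NAC plus 8-CPT-cAMP can drive these blasts into apoptosis with no DNA-damaging treatment at all. The fall in ROS does not explain the death, since ascorbate removes ROS without this effect. Hold the report.

**Check:** Leave out doxorubicin and compare vehicle, NAC, agonist and both together. Clearly greater death with the pair than with either compound disqualifies NAC. Background subtraction cannot repair the result, and lower NAC doses are not known to avoid the problem.

**Fix:** Pretreat for one hour with 100 μM ascorbate, add the agonist, and give doxorubicin 45 minutes later. Run all four treatments with and without doxorubicin. Proceed only if ascorbate plus agonist is itself nontoxic. These timings come from irradiation work, so verify that ascorbate suppresses ROS during your drug exposure.

**Readout:** Drug-specific killing is 1 − (viability with doxorubicin / matched viability without it). If ROS falls and the agonist still reduces killing as much, dependence is unlikely. If protection shrinks too, confirm with a second compatible scavenger before reporting dependence.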